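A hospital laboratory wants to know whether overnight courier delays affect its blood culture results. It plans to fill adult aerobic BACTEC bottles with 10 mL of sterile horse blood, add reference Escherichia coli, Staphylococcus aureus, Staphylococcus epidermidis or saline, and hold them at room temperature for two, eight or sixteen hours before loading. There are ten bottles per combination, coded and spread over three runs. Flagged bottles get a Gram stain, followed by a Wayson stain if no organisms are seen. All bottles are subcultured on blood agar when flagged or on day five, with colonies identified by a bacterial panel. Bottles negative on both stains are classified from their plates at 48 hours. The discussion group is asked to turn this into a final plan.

A delay can cause a missed culture in two ways. Organisms may die while waiting, or they may grow so far before loading that the instrument sees too little further change to flag the bottle. Subculturing every bottle catches the second failure, and comparison with the two-hour group should reveal the first. Saline bottles monitor contamination, while coding and three runs limit reader and batch effects. Horse blood lacks a patient's antibiotics and immune activity, but it is a reasonable matrix for comparing holding times.

The staining sequence poses little danger. These species should be readily visible by Gram stain in a flagged bottle, so the Wayson step will seldom be reached, and the plates settle the classification regardless. Blood agar and a bacterial panel are adequate for known bacterial inocula.

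The more serious risk is false reassurance. All three species are hardy and will very probably be recovered after sixteen hours at room temperature. Delay is more likely to affect an organism such as Streptococcus pneumoniae, which can grow and then lyse, although whether it would do so within this interval is uncertain. The two staphylococci largely test the same behaviour. The inoculum is also unspecified, and a heavy one could conceal losses or cause overgrowth unrepresentative of adult bacteraemia, where counts are usually low. Even with perfect recovery, the logged flagging times will matter, because a bottle can flag sooner after loading yet later after collection. Ten bottles per combination can expose a gross failure, but cannot exclude an occasional one.

The final plan should keep the 120-bottle design, replace S. epidermidis with a reference S. pneumoniae, and fix the inoculum at roughly 10 to 50 colony-forming units per bottle, confirmed by plating in each run. Its results will then describe recovery and total time to detection for those organisms during room-temperature delays of up to sixteen hours.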